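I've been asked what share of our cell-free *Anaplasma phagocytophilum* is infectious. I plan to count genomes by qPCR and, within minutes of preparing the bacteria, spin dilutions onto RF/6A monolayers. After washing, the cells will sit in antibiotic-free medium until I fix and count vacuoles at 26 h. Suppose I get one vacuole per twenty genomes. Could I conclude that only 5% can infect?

The obvious worry is that free bacteria die while waiting, but mine will reach the cells within minutes.

What bothers me more is inferring an initial event from a measurement made much later. Living systems keep changing in between, and the early effect can shrink. A standard aortic clip in pregnant rats nearly stops flow when placed, yet flow deficits days later look mild, probably because the circulation compensates.

My initial event is the founding of vacuoles, and emptying would hide it. In RF/6A cells, release begins at about 18 h. Primary vacuoles are lost, small secondary ones appear, and by 26 h the count is roughly fourfold low. I would be calling infectious bacteria inert.

So 5% wouldn't stand, and fourfold is too rough to use as a correction. Release needs bacterial protein synthesis, so I'll add chloramphenicol to 105 µM in every well at 16 h and leave it until fixation at 24 h. I'll check that vacuoles are full and counts halve with each dilution before dividing by genomes.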